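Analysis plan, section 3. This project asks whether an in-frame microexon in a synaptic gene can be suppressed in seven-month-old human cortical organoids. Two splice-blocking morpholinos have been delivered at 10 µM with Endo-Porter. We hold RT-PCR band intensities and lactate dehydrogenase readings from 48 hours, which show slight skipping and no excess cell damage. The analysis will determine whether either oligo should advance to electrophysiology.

A verdict based on these gels could reject a useful oligo or prompt a toxic dose increase. In mature retinal organoids, one low dose can produce skipping that grows to about a third of transcripts over a month, and weekly dosing can take it past half. Support for that pattern is narrow, and it may not transfer to cortical tissue, especially where cells still divide. We will therefore measure the curve before deciding.

Each oligo and its control will be given at 10 µM, either once or weekly, with medium changes logged. We will harvest on days 7, 14, 21 and 28. The primary outcome will be day 28 skipping, defined as 100 × skipped / (skipped + full-length) and compared with controls of the same age. Quantitative PCR for exon-containing and total transcript will provide confirmation.

If day 28 gives the highest value, we will report the peak as undetermined. Inadequate skipping will trigger longer culture or additional doses first. Any later concentration increase must pass a fresh lactate dehydrogenase check.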